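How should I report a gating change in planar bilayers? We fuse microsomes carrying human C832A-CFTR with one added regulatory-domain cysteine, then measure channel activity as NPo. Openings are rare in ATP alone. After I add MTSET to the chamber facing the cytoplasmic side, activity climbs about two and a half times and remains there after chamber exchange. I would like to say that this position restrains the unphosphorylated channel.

Most people would run a paired test of NPo before and after treatment. That tests against no change, which is the wrong expectation here. Cytoplasmic MTSET can lift C832A's own current two- to threefold, phosphorylated or not, and the pre-PKA gain outlasts washout. Your channels carry the same remaining native cysteines into the bilayer.

Make bilayers with C832A lacking your added cysteine. For both constructs, collect at least three minutes in 1 mM ATP, longer if openings are scarce. Add 50 µM MTSET until activity levels off, exchange into ATP solution, and finish with 75 nM PKA.

Divide post-MTSET NPo by baseline NPo, and test whether that ratio is significantly larger in the mutant. For scale, responsive regulatory-domain sites rise roughly ten- to twentyfold in patches. Also report post-MTSET NPo over post-PKA NPo, in which general potentiation should roughly cancel.

Don't use MTSES as a charge control, since 50 µM suppresses the parent severely and permanently.

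These effects rest on sparse patch data, and other groups' findings are mixed. Measure both in your own bilayers.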